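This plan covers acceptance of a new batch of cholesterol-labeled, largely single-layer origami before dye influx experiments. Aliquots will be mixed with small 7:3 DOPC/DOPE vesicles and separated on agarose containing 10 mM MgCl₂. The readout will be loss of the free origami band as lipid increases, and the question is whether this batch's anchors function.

A shift alone will not qualify the batch, since magnesium can produce anchor-independent vesicle binding. Because that effect has only qualitative gel support and is inconsistent across laboratories, we will first run cholesterol-free origami with and without vesicles in our routine buffer. If it is unshifted, that buffer stays. If it shifts, we will exclude Mg²⁺ from all solutions and the gel, supply 500 mM NaCl in samples, and recheck folding. The batch will pass only if intact labeled origami shifts under conditions where the control does not.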